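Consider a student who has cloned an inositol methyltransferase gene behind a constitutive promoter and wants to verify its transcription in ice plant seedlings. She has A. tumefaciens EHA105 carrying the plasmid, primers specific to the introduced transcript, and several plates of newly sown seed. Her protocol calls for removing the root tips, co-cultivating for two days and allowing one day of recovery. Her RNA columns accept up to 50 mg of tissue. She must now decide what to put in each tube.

It seems natural to collect the wounded organ, but the place of injury does not predict the place of expression. With EHA105, the cotyledons are the principal site, hypocotyls contribute occasionally, and roots give no detectable GUS stain. The student should therefore collect cotyledons. Roots invite a false negative, and entire seedlings probably dilute the message. Tip removal remains worthwhile because more seedlings become positive, although the reason is unproven.

The work proceeds in five steps.

1. She induces the bacteria in acidic AB-MES medium with 200 µM acetosyringone and infects trimmed seedlings at three days of age. A two-day delay costs little, but by a week most seedlings fail to express.
2. She treats companion seedlings with intron-containing GUS, using the same strain and promoter, and stains them whole at harvest. Because bacteria cannot splice the reporter, the colour identifies expressing plant organs.
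3. She weighs spare cotyledon pairs and applies n = target mass / mass per pair. Supposing a pair weighs 1.25 mg, a 40 mg sample requires 32 seedlings. About three quarters, or 24, should provide expressing cotyledons, an estimate she revises from her own staining. The proportion of expressing cells may be much lower.
4. When the recovery day ends, she detaches the cotyledons, blots them and freezes them without delay, excluding hypocotyls and roots.
5. She performs RT-PCR with a plant reference transcript, a no-RT control and a plasmid control. Should her cDNA yield only the reference band, she examines the stained companions first. Unstained companions point towards failed delivery, while blue cotyledons justify a closer look at the construct.

Knowledge of this distribution is limited and depends on staining, which may miss low root expression that RT-PCR could detect. For any other species, strain or means of delivery, the expressing organ must be established afresh.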